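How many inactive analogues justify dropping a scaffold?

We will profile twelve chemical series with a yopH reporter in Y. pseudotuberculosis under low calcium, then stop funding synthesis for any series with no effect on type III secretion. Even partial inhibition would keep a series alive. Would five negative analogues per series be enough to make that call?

No number of reporter negatives justifies that decision. Secretion can drop by 30–50% while yopH reporter output holds steady, so a whole series of partial inhibitors could appear dead.

Assay every analogue, including the negatives, for exported protein. Use a YopM–β-lactamase strain, spin down the treated cultures, and measure nitrocefin hydrolysis in the supernatants against DMSO controls. Rule out toxicity and inhibition of the enzyme, and check several secreted proteins on gels. Keep funding any series with a confirmed reduction beyond replicate noise, whatever its reporter values.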